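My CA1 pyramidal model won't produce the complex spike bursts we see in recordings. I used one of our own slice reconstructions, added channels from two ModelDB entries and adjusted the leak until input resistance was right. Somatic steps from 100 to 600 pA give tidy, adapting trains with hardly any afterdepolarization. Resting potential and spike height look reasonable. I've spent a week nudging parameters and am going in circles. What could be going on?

My best bet is too little slow inward current to build an afterdepolarization. Check that you have persistent sodium near the soma and R- or T-type calcium in the apical dendrites. Next come excessive M, SK or dendritic A-type potassium currents, then mismatched kinetics, so check celsius (NEURON defaults to 6.3) and both sources' temperature scaling.

Evoke one spike with a 2 ms pulse, recording at the soma and 200 µm up the trunk. Separately double each inward conductance and halve each potassium conductance. Poor backpropagation implicates dendritic sodium, A-current or faulty reconstructed diameters. Grid-search the two most effective parameters against your recorded afterdepolarization.

If your recorded bursts were synaptically driven, add dendritic input first, since many CA1 cells fire regularly to somatic steps. Failing that, transplant one published bursting model's entire channel set.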